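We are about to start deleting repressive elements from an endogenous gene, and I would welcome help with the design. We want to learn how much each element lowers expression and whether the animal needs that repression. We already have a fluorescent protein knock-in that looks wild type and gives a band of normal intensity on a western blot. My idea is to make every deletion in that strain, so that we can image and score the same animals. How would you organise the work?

Build each deletion twice, once in the knock-in and once in untagged animals. The first set will tell you how far expression rises, and the second will tell you what that rise does.

A fusion can pass both of your checks while being somewhat less active than the native protein. When overexpressed, it may then fall short of the activity needed for a phenotype, making an important element look unnecessary.

1. Design precise deletions, individually and in combination, to reveal redundancy. Removing an entire UTR may also remove elements that promote expression.

2. Edit each background directly, because a tag and a nearby deletion will almost never recombine apart. Retain both parents.

3. Image the tagged set at matched stages and in matched cells. Calculate fold derepression as (mutant signal − background) / (tagged parent signal − background).

4. Use RT-qPCR to verify that each deletion has a similar effect on mRNA in the two sets.

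5. Try several rearing temperatures, if your organism allows it, before choosing one.

6. Score both sets together on a graded scale, resting your conclusions on the untagged set. Suspect the tag if equally derepressed tagged animals are less affected.

7. Assess the fusion's activity by measuring a direct target in both parents.

8. Retest apparently harmless deletions in animals lacking a parallel repressor, with that mutant alone as the control. Maintain lethal combinations with a rescuing transgene, such as an array in worms, and score progeny without it.

This precaution rests on one tagged protein, and it is unclear how widely it applies or whether a smaller or relocated tag would help. Your knock-in remains useful for questions about expression alone. It can also serve for phenotyping once a moderate allele gives matching defects in both backgrounds. Agreement in a severe genotype is insufficient, because extreme overexpression can overwhelm a small loss of activity.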